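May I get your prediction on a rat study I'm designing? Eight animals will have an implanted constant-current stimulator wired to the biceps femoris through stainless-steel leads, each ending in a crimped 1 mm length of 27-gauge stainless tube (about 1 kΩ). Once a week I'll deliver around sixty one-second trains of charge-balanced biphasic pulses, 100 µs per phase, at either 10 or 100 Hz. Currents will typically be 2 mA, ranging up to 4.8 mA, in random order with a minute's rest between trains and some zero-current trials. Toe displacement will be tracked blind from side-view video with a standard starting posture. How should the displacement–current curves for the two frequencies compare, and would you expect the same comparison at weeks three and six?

My first expectation is that both curves rise from about the same threshold and level off as recruitment saturates, with the 100 Hz curve steeper and higher. Current determines how many motor axons each pulse recruits, while frequency determines how their contractions add up. Rat fast muscle largely relaxes in the 100 ms between pulses at 10 Hz, giving separate twitches. At 100 Hz, you should get a nearly fused tetanus with several times the force, although joint range will limit the gain in displacement.

What could undo that over six weeks is corrosion or tissue injury at those small steel contacts, so let me check the charge. A 27-gauge tube is about 0.4 mm across, giving a 1 mm length an outer area of roughly 0.013 cm². At 2 mA for 100 µs, you deliver 0.2 µC per phase, or roughly 15 µC/cm². At 4.8 mA, that becomes roughly 37 µC/cm², approaching but below the usual guideline of around 40–50 for stainless steel. With balanced pulses and only about a minute of stimulation per week, I wouldn't expect meaningful damage. The top current needs roughly 5 V across 1 kΩ, a modest demand for a stimulator.

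Fatigue should also be limited with one-second trains and a minute's rest, and random ordering spreads any residual effect across conditions. A fibrous capsule will form around the contacts, but much of that happens by week three, and constant-current drive compensates for moderate impedance changes. Any shift in threshold would affect both frequencies together. Weekly sessions are far too sparse to retrain the muscle.

So the first expectation holds. You should see similar thresholds, clearly larger and smoother toe displacement at 100 Hz above threshold, and the same comparison at weeks three and six, even if both curves drift slightly along the current axis.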